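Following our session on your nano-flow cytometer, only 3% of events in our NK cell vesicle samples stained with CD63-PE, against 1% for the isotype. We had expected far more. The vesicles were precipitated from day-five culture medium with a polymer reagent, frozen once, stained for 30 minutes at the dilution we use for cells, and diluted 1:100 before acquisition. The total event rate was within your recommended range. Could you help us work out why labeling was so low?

Most likely, many of your events were not vesicles. Polymer reagents also precipitate lipoproteins and protein aggregates, and day-five medium adds cell debris, all of which dilute the positive fraction while giving a normal event rate. Next time, collect for 24 to 48 hours from healthy cells in serum-free or vesicle-depleted medium, clear at 300 and 2,000 × g, concentrate on a 100 kDa filter and purify by size exclusion.

Staining may also be suboptimal, since dilutions for cells rarely transfer directly. Try a twofold antibody series with about 10^10 particles per mL for an hour at room temperature in the dark. Spin the antibody first to remove aggregates, and wash out unbound antibody if the baseline rises.

Finally, CD63 marks only a subset of vesicles, and those with few copies fall below detection. Try CD81 alone and pooled with CD63. A single freeze is unlikely to be responsible.

The quickest check is to run leftover sample beside identically precipitated unused medium and known CD63-positive vesicles. A similar count in the blank points to medium contaminants, while weak labeling of the positive control points to staining or detection. True vesicle signals should disappear with 0.1% Triton X-100.

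If labeling stays low after cleanup, CD63 bead capture or a western blot will show whether the protein is present.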